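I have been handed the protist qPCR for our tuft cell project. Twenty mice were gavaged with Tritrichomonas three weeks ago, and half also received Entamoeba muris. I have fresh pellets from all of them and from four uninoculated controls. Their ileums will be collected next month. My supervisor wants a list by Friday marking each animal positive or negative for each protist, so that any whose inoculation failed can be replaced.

Two protists and a tuft cell project make me stop and consider whether pellets will do. They mislead when someone uses similar fecal counts to argue that burden cannot explain a weaker tuft response. The cecal population can fall without a matching fall in shedding, and ileal tuft transcripts follow the cecal population. For that question I would need cecal contents.

Friday's list only asks whether each inoculation took. I am not comparing amounts or explaining a response, and feces are well suited to confirming colonization. They also let the animals stay in the experiment.

So I will run the ordinary fecal assay. I will extract up to about 150 mg per mouse, bead-beating before and after five minutes at 95°C, and run ribosomal DNA qPCR for each protist. Each plate gets an amplicon dilution series, a water blank and the uninoculated controls. Clear amplification with clean controls counts as positive. I will repeat negative or borderline animals on fresh pellets before anyone replaces them, and then send the list.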